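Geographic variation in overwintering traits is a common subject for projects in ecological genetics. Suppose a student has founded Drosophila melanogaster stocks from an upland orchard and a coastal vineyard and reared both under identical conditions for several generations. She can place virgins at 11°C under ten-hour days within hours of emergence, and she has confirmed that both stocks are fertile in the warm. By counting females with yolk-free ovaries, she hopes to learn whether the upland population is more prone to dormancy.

Trace each stock through time before comparing the two. Dissect separate females after 0, 1, 2, 3, 4, 6 and 9 weeks of cold, and identify when yolk is least common in each.

The reason is that deep arrest occupies only a short interval. Yolk typically appears in around half the females during the first two weeks, becomes scarce near the third, and is back in around half by the sixth to ninth, with no rise in temperature. Two stocks that arrest equally deeply on different schedules can therefore look very different on any one day. The early decline probably reflects resorption, although dissection cannot follow an individual to prove it.

For every stock and date, raise at least four independent groups of about ten. Classify a female as yolk-bearing when any egg chamber has attained stage 8, and keep this threshold fixed, since a later one changes the curve. Record the most advanced stage and signs of degeneration as well. Newly eclosed females provide a negative standard, while females aged one week at 25°C should be uniformly positive.

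Calculate the yolk-bearing proportion p among n females, with standard error sqrt(p(1−p)/n). A sample of forty carries a 95% margin of about 15 percentage points near one half, before allowing for variation among groups. Compare the stocks on the depth of the minimum, its date, and the extent of the later recovery. Establish reversibility by returning extra females to warmth at three weeks, after which some should carry mature eggs within a week.

When resources permit only one endpoint, three weeks is the best starting choice, but the conclusion then applies only to that date. The expected percentages derive from one laboratory, and wild stocks may depart from them. They should not be assumed for other species, temperatures or ages at transfer. Nor can this design distinguish a response to cold from a response to day length.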